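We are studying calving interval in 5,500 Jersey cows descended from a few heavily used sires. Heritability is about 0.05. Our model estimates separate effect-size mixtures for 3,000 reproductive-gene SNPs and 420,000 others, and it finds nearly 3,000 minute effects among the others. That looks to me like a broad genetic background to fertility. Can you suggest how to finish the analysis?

Low heritability combined with long shared sire haplotypes makes your small effects especially hard to place. Linked outside SNPs could collect thousands of them even if every cause were annotated. Such leakage can also be modest, so your background may be real.

Test this on the same Jersey genotypes and classes. Simulate replicate traits at heritability 0.05, first with reproductive-gene causes alone and then with rising proportions elsewhere. Refit, and present all scenarios that recover your class-by-component counts. Should the first qualify, those counts demonstrate neither a wider background nor a complete gene list.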